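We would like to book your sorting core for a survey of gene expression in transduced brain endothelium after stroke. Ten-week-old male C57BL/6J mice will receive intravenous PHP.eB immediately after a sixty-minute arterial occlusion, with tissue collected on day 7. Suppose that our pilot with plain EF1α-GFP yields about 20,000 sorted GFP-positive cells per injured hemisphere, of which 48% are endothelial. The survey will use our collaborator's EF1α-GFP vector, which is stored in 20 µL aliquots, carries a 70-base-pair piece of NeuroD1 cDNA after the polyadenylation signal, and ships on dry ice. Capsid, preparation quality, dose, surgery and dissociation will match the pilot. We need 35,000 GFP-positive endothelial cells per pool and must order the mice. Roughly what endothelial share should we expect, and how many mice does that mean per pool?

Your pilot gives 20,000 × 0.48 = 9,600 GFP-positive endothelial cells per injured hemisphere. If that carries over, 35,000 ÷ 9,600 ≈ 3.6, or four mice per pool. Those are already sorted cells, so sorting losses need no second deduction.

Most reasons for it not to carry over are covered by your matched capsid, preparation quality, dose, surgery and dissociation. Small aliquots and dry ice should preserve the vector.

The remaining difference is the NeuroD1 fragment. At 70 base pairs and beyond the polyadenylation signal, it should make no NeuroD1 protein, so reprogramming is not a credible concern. Is anything different being expressed, then? The fragment lies outside the expression cassette, so both vectors make only GFP under EF1α. An extra 70 base pairs is also a negligible change in length for a small reporter genome. With delivery and injury matched as well, there is no concrete reason to expect different cells to turn green, and your existing measurements are the right basis for the order.

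What remains is ordinary variation in strokes and cell recovery. Three mice would supply 3 × 9,600 = 28,800 cells, which is too few. Four would supply 38,400, leaving 3,400 to spare, and a fifth would raise the expected total to 48,000. That extra animal also means that a pool should still reach 35,000 if one mouse is lost before collection.

Expect roughly 48% of the GFP-positive cells to be endothelial, which means four usable mice per pool. Order five per pool to have a spare, and go ahead with booking the sorter. Exact counts will vary between pools, but I have good confidence in this as a planning estimate.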